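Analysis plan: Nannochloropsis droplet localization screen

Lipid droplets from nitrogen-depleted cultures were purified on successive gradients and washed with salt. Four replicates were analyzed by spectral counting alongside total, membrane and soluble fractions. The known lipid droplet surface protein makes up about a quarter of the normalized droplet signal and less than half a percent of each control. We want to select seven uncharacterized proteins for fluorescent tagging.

Normalized spectral counts arise as shares of a sample, so enrichment depends on what else each fraction contains. In crude isolates, contamination and shed coat may flatten a true resident's ratios, making abundance the safer guide. Here the known surface protein is over fiftyfold enriched against every control, so that concern does not apply.

We will select by enrichment in the standard way. Mean droplet abundance will be divided by each control's mean, with absences flagged. Seven well-detected, reproducible proteins enriched against all controls will be tagged and checked against a neutral lipid dye.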